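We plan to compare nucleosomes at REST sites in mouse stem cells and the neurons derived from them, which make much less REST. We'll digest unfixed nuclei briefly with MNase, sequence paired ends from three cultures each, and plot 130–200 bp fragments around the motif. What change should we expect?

Your plot will identify particles by size alone. Whenever two things measure alike, both tend to be credited to the one you expected. A six-subunit protein, for instance, can leave a sizing column where four subunits should, and be accepted as a tetramer.

Here you expect nucleosomes, but bound REST sites can yield central fragments of about 122–137 bp, probably protected by the factor's complex. Your window admits some, so stem cells may show a central "nucleosome" that neurons seem to evict, when what changed was REST binding.

Labs' results are mixed, so first plot fragment length against distance from the motif in the stem cells. Start with 162–188 bp for flanking nucleosomes, keeping the minimum above the lengths where the central cluster fades. Leave out 138–161 bp, even though it includes 147, and track 122–137 bp separately. Use identical windows on comparably digested samples. The central signal may fade while the arrays persist. Before calling that REST loss, run REST ChIP in both cell types, and H3 ChIP after light and heavier digestion.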